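When unlike components feed one measurement, the behaviour of any one is muted by the rest. In inner-ear hair cells loaded with calcium dye, the lower cytoplasm dims when transduction stops, while the top stays bright, probably because organelles trap dye. A region covering both understates the fall. Only a profile along the cell reveals that two zones were being combined.

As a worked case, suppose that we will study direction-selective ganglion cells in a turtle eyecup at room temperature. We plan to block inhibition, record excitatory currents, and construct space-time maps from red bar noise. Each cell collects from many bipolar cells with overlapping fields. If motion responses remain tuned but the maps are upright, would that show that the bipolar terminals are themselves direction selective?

The current is equivalent to the region covering both zones, and the bipolar terminals to the zones within it. One difference matters: moving the bar does not isolate a terminal as moving the region isolates a zone, since every position drives several. Their individual widths and surrounds stay hidden. We might thus dismiss differences among untuned inputs, and credit the terminals with tuning they lack.

Untuned inputs need not differ in speed to create a preference. In model neurons, gradients of field size, orientation or surround work nearly as well and leave no characteristic trace in the postsynaptic map. This remains a possibility to test in turtle, and the test should be the main experiment. Image glutamate release from separate terminals, using moving bars to check for tuning and bar noise at several orientations to measure shape and kinetics. If spatial differences are responsible, summing the fitted inputs should reproduce the cell's tuning, and equalizing the relevant property should reduce it.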